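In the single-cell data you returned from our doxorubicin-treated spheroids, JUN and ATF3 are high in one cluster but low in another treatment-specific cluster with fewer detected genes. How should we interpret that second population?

My first suspicion is that the second cluster contains damaged or dying cells, with JUN and ATF3 low partly because little intact mRNA remains. I can't see the dataset here, so that rests on your description. Being treatment-specific doesn't establish a distinct biological state, because doxorubicin also generates dying cells and debris.

The main alternative is a viable population with suppressed transcription, which doxorubicin can cause directly. A third possibility is arrested or quiescent cells, perhaps from the spheroid core, where drug exposure is lower. I wouldn't call them resistant or senescent on this evidence.

The quickest check is to compare total UMIs, mitochondrial fraction and intronic fraction across clusters, separately for each sample. High mitochondrial content with few counts suggests broken cells. High MALAT1 and intronic content with few ribosomal protein transcripts suggests stripped nuclei, while almost no intronic reads and an ambient-like profile suggest debris or empty droplets. Viable cells should have positive markers of their own, so look for p53 targets such as CDKN1A and MDM2 if your line has functional p53, and hypoxia genes such as CA9 and NDRG1.

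Then downsample both clusters to the same depth and compare a broader stress signature, using pseudobulk counts per replicate. If the difference disappears, it was largely detection. If it persists across replicates with coherent markers and acceptable quality, treat it as a candidate state. Bear in mind that warm dissociation also induces JUN and ATF3, so check the first cluster against identically processed controls.

For the next run, include an earlier time point and sort viable cells, keeping an unsorted aliquot to see whether the cluster is selectively lost. If it stays ambiguous, stain spheroid sections for ATF3 and cleaved caspase-3 after a one-hour EU pulse to locate living cells with little transcription. Meanwhile, label it "low-complexity, treatment-associated" and confirm that your conclusions hold with and without it.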